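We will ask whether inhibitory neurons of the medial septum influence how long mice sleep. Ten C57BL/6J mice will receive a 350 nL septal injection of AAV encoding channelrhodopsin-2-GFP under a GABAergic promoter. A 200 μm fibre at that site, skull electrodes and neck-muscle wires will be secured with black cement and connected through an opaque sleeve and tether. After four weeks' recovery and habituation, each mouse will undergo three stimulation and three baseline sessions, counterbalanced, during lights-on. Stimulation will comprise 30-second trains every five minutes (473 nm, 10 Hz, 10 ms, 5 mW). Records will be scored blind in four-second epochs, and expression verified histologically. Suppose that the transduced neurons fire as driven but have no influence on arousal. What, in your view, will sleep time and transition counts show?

If the driven neurons have no influence on arousal, we need some other route from the laser to the mouse for sleep to change. Let's try heat first. We deliver 5 mW for a tenth of each train, which averages 0.5 mW, and then allow four and a half minutes for cooling. That gives warming of roughly a tenth of a degree near the tip, too small and brief to be a likely cause of waking.

Could the mice see the flashes? A bright leak in a dark cage could rouse them, but we have black cement, an opaque sleeve and tether, and the room lights on. A little light may travel through tissue towards the retina, but blue light is strongly attenuated over those millimetres, and the eyes are light-adapted. It would have to wake habituated mice repeatedly to shift our counts, which is unlikely.

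So we expect wake, NREM and REM times, and the numbers of transitions between them, to be essentially the same in stimulation and baseline sessions. If we align the records to train onset, awakenings should occur about as often as at matching baseline times.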